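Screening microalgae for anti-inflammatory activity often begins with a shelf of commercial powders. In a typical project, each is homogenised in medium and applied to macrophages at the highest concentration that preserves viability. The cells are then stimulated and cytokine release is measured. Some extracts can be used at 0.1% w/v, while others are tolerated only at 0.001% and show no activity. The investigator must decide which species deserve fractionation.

An inactive result means little if the dose was needlessly low. Dried algae, including freshwater species, carry growth-medium residues that dissolve during homogenisation and cannot then be spun or filtered out. Removing washable material may double the tolerated dose or raise it by up to three orders of magnitude, so no common correction can rescue the screen.

Before rejecting any species, wash every powder while its cells are whole. Mix it gently into isotonic medium at 10% w/v, pellet at the lowest sufficient speed and save the supernatant. Repeat once, restore the starting volume and bead-homogenise at 4°C. Clear coarse debris at 200 × g for 10 minutes.

Titrate washed and unwashed extracts in tenfold steps from 1% to 0.0001% for the full assay duration. Repeat the cytokine screen at about half each washed extract's limit, confirming viability, and select species from those results.

Salts are only the suspected cause, and washing may also remove algal compounds. Compare protein and pigment between fractions to detect leakage, and test the saved washes for both toxicity and activity at matching powder-equivalent doses.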